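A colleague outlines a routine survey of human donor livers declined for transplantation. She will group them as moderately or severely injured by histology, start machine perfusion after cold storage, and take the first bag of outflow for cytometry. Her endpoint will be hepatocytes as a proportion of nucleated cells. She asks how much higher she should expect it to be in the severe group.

A quick reading could label the worst livers the healthier group. In cold-stored rat livers, the earliest hepatocyte proportion is about eightfold lower with severe injury than with moderate injury, whereas perfusate recirculated for 3 hours after diverting the flush ranks them properly. Human organs may differ, so she should not presume either direction.

I recommend collecting both fractions from a few livers of each histological grade and measuring hepatocyte proportion, absolute count and aspartate aminotransferase. She should proceed with a fraction only once it reproduces the known order.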